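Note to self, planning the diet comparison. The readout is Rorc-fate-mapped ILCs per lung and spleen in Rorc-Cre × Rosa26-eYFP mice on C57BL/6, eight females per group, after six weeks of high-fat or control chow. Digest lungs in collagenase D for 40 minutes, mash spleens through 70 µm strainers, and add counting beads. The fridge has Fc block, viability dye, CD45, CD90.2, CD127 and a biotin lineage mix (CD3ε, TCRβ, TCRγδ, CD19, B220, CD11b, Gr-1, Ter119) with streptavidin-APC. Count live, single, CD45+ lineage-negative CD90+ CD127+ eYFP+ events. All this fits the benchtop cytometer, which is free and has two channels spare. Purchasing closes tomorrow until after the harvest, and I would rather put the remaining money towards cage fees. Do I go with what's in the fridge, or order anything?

The eYFP signal tells me that a cell or its ancestor once expressed Rorc. That includes essentially every αβ T cell, because double-positive thymocytes express RORγt. Most T cells also carry CD45, CD90 and CD127, so all my positive markers accept them, and the only thing separating them from my ILCs is a lack of APC signal.

Some other worries fall away. Autofluorescent lung macrophages could mimic eYFP, particularly after a high-fat diet, but CD11b, scatter and the requirement for CD90 and CD127 should remove them. Collagenase D is relatively gentle on these epitopes, and both groups get the same digest. The mix lacks NK1.1, which suits me, since adding it would discard former ILC3s that belong in a fate-mapped count. I don't need a RORγt antibody either, because my question concerns history and not current expression.

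The T cells are harder to dismiss. The mix looks redundant, with CD3ε, TCRβ and TCRγδ, but these all report the same surface receptor complex through the same streptavidin step. A T cell that has internalised its receptor dims for CD3 and TCR together. If I assume, as a rough figure, a thousand labelled T cells for each labelled ILC in spleen, a leak of just 0.1% would double my count. A high-fat diet can alter T cell numbers and activation, so the leak could differ between groups and resemble a diet effect. I don't know that it will, but this panel could not reveal it, and a fluorescence-minus-one control would not identify the intruders.

I want a T cell marker that stays up when the receptor goes down. CD5 does that, is expressed on nearly all αβ T cells and is absent from most mouse ILCs. Putting it in a spare channel makes it independent of the streptavidin and lets me see how much contamination I am removing. One vial is cheap beside sixteen mice fed for six weeks, and I cannot buy it later.

I am fairly confident that this is worth the money. I will order a directly conjugated anti-CD5 for a spare channel today, count the CD5-negative events within my existing gate, and put the rest towards cage fees.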